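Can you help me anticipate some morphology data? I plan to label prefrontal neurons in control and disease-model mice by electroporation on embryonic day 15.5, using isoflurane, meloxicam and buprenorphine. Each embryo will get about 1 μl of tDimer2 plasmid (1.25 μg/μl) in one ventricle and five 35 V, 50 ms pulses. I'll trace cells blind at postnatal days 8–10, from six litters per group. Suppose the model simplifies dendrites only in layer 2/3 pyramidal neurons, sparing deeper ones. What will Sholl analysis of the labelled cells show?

What you see depends first on which cells take up the plasmid. The pulses deliver it to progenitors lining the ventricle, which at embryonic day 15.5 are mainly making layer 2/3 pyramidal neurons. Most deep neurons have already left, and interneurons arise elsewhere, so unaffected cells should barely dilute your sample.

The procedure could also disturb development. Isoflurane, meloxicam and buprenorphine can reach the embryos, the injection distends the ventricle, and the pulses can injure tissue. However, these are brief, conventional exposures shared by both groups. To mislead you, they would have to stunt one group selectively or simplify control dendrites enough to hide the difference, and neither is likely. tDimer2 is a cytoplasmic fluorescent filler with no light-gated activity, and it should outline the branches without appreciably reshaping them. Pup weights and soma positions would reveal gross growth or migration problems.

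You should see fewer Sholl intersections in model neurons, with a lower peak and a smaller area under the curve, probably alongside less total dendritic length. The affected radii will depend on which branches are lost. These data won't demonstrate that deep neurons are spared, since that would need separate labelling at around embryonic day 12.5.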